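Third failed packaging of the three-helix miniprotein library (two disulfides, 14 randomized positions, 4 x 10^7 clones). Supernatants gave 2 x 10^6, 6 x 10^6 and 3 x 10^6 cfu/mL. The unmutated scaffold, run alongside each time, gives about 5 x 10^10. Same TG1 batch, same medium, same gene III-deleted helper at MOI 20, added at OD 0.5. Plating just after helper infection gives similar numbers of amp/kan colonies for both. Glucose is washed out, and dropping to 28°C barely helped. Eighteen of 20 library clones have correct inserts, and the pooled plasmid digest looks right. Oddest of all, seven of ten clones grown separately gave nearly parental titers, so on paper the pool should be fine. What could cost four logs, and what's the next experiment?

My best bet is that a minority of variants is dragging down everyone else's phage. Three poor producers in ten would otherwise cost only 30%. Phagemids encoding harmful variants may spread through TG1's F pili. That mechanism is unproven, but I'd try packaging in cells without pili:

1. Transform F-minus DH5alpha with your helper DNA and make the cells electrocompetent.
2. Electroporate the pooled plasmid. Pilot alongside the parent, then scale to 1.2 x 10^8 transformants for about 95% coverage.
3. Recover, then grow overnight at 32°C with 50 µg/mL ampicillin and 70 µg/mL kanamycin.
4. Titer on TG1, aiming for 10^10 to 10^11 cfu/mL, and check diversity by sequencing. After each selection, recover in TG1, purify plasmid and electroporate again.

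Meanwhile, in TG1, package the parent, the library, a 1:1 mixture of those cultures, and the library with M13KO7. A mixture far below half the parental titer indicates interference. Record final ODs, and compare cfu with DNase-resistant phagemid copies by qPCR. Abundant copies would indicate poorly infectious particles, while few would mean lost or unmade particles.

If DH5alpha doesn't help, suspect aggregation. With your helper, every pIII carries a miniprotein, so sticky variants or unpaired cysteines could cross-link particles into aggregates that infect poorly or pellet with the cells. If M13KO7 restores the library, use it for selection, after checking display by tag ELISA, and retry multivalent packaging on enriched pools if needed.

Less likely are lytic phage in the pooled stock, which colony picking would leave behind, or almost complete takeover by nonproducers. Look for lysis and spot filtered supernatant on an F-minus lawn. Plaques mean lytic contamination, so retransform purified library DNA into fresh cells. Without plaques, digest plasmid from the final culture to look for deletions. For takeover, retransform, expand on glucose plates and harvest phage after six hours.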